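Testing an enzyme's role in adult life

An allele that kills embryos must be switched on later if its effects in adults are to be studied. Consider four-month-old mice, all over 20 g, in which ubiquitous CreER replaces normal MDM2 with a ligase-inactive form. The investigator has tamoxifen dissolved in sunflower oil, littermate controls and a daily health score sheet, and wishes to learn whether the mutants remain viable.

A quick experiment using intraperitoneal injections could wrongly declare this genotype lethal. With p53 already accumulating, that procedure can provoke severe intestinal injury. Controls receiving identical injections stay well because the damage also requires the mutation.

Deliver the tamoxifen subcutaneously instead, under an approved protocol: 3 mg once, then 2 mg daily for three days. Recombination can be just as efficient, and mutants can live for months. Verify switching by allele-specific PCR and p53 staining. Because experience is limited, check weights and gut histology in a few animals first.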